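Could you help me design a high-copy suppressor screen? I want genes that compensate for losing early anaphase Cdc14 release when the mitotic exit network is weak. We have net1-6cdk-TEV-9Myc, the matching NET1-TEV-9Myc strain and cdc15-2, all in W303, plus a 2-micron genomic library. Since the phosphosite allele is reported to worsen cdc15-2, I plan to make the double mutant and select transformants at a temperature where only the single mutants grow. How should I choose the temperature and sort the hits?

Rebuild your NET1 allele first, because the defect you plan to rescue may depend on its tag. Untagged net1-6cdk suppresses cdc15-2, so your selection window could disappear. NET1-TEV-9Myc cannot control for an effect requiring both tag and substitutions.

1. Amplify the substituted region, leaving out the tag. In a wild-type diploid, put a counterselectable cassette into NET1 and replace it with that fragment.
2. Sequence all of NET1, confirming the six sites and native stop codon. Recover haploids and check that Cdc14 stays nucleolar in early anaphase.
3. Cross to cdc15-2, germinate at 23°C and genotype.
4. Spot tenfold dilutions of several doubles and single-mutant siblings below and above the cdc15-2 limit. Include both tagged alleles in cdc15-2, since the evidence for reversal is partly unpublished.
5. If only the tagged mutant enhances, drop this screen, because hits could merely compensate for that fusion protein.

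You could instead select above the untagged double mutant's own limit, then retest recovered plasmids in both it and cdc15-2 alone to distinguish general cdc15-2 suppressors.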